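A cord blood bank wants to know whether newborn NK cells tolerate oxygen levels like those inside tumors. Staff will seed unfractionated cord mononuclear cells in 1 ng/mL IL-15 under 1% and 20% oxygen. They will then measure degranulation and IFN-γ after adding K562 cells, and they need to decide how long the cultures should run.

The usual choice is a full week, but that lets the reference deteriorate. An IFN-γ percentage sums, across generations, each generation's share times its response rate. Later generations respond less and accumulate mainly at 20% oxygen, pulling the control down. This plausibly explains why adult PBMCs show suppression on day 3 but reversed IFN-γ on day 7, when degranulation also evens out despite poor killing. Therefore, stain unfractionated cultures on day 3 and measure target death later. Cord timing is unverified, so first test both days with a division dye, comparing matching generations.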